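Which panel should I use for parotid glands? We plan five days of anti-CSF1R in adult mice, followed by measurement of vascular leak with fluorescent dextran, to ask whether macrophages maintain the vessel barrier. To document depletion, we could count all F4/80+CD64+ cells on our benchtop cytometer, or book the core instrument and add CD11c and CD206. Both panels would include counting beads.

Best answer: With the smaller panel, one number stands for several populations. Such a number can collapse while a rare population stays intact, and established cell types can differ in how urgently they need a growth signal, even if all needed it to develop.

Suppose your total plunges but macrophages near the vessels survive. Leak might be unchanged, and you would dismiss a role for macrophages with the likeliest candidates still in place.

There is reason to suspect this from the neighbouring submandibular gland. There, brief CSF1R blockade strongly reduces the dominant CD11c+CD206− subset but can leave many of the CD206+ cells near vessels and nerves. Other labs lose both, and the discrepancy is unexplained. Neither result can be assumed for the parotid.

Book the core instrument, because the subsets may be depleted unequally. First run a few treated and isotype mice through your five-day schedule, and use the beads to calculate cells per gland for each subset. Check sections for F4/80 with CD163 too, in case digestion misses survivors. Then limit any claim to the subsets that both methods show you have removed.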